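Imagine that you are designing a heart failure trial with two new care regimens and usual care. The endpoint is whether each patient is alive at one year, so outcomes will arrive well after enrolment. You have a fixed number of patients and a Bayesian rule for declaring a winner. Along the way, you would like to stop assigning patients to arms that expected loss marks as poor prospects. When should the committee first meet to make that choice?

Let your false-positive target set the earliest date. It is tempting to think that any date will do, provided you keep the same number of patients and the same final rule. Yet we know of a simulated three-arm Bayesian design where dropping alone makes false positives more frequent. That does not tell us what happens with a year's delay in outcomes, but it gives us good reason to find out.

Begin by making sure the trial meets its error and power targets with no adaptation. Next, simulate at least 5,000 trials in which survival is identical across arms. Include the recruitment rate and the delay, so that each simulated committee sees only outcomes it would really have. Let it drop arms from your earliest proposed meeting, and count how often either regimen is declared a winner.

If that happens less than 5% of the time, your date stands. If not, wait for one more batch of outcomes and try again, with total enrolment unchanged. Check power at the date that passes. Convene the committee then if patients remain to be allocated, and otherwise run the trial in a single stage.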